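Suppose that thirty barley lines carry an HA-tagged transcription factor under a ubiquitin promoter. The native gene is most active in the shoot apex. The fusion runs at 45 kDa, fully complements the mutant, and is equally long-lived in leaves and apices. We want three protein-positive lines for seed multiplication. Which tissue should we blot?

A tag can impair function, but full complementation answers that concern.

The subtler issue is that one tissue's protein content will represent production by the whole plant. Content depends on destruction as well as synthesis, so an organ that clears a protein unusually fast can make a productive line look empty. This probably explains why constitutively transcribed wheat PLATZ1 can be missing from leaves, and must be sought in apices or young stems, or revealed by treating living cells with MG132.

That error requires the protein to be less stable in the sampled tissue. This barley fusion lasts just as long in leaves, so dissection offers no advantage.

Use ordinary leaf samples. Clip the same leaf at the same stage, load equal protein beside a nontransgenic control, and grow on three lines with clear 45 kDa bands.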